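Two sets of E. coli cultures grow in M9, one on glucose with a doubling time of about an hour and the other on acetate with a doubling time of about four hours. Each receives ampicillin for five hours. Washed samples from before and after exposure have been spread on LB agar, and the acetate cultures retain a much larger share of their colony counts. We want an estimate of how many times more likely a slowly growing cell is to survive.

Start with what produces a colony. A cell must survive the drug, with probability s, and then recover on agar, with probability r. If untreated cells plate fully, measured survival is sr, and

apparent protection = (s_slow/s_fast) × (r_slow/r_fast).

The last factor need not cancel. Wall-damaged survivors from fast cultures can die on rich agar although they would recover in their own liquid medium. If only about one in fifty forms a colony while slow cultures lose almost none, protection is inflated about fiftyfold. Evidence for that size is narrow, so it cannot serve as a correction factor.

To avoid the loss, wash out the drug and restore the original volume with each culture's own M9 medium. Prepare at least three tenfold series in that medium, passing 50 µL into 450 µL, far enough that the last wells stay sterile. Incubate at the growth temperature, limiting evaporation, until no new wells become turbid. Lag plus 28 doublings takes about five days on acetate.

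Now derive the count. Let λ be viable cells per mL and vᵢ the mL of original sample retained per well at dilution i. Cells are distributed randomly, so a well stays sterile with Poisson probability exp(−λvᵢ). With pᵢ positives among nᵢ wells, the log likelihood, apart from a constant, is

Σ[pᵢ ln(1 − exp(−λvᵢ)) − (nᵢ − pᵢ)λvᵢ].

Setting its derivative to zero gives

Σ[pᵢvᵢ exp(−λvᵢ)/(1 − exp(−λvᵢ))] = Σ(nᵢ − pᵢ)vᵢ.

Adding Σpᵢvᵢ to both sides gives

Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ.

Solve numerically for λ, the most probable number (MPN). Survival is λ_after/λ_before, and protection is acetate survival divided by glucose survival. Each log₁₀ MPN has a standard error near 0.58/√n, so modest effects require more wells and independent cultures.

Finally, plate the same suspensions. MPN divided by the plate count estimates 1/r and should be near one before treatment. Check it afterward in each medium separately, and use MPN if the ratios differ.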